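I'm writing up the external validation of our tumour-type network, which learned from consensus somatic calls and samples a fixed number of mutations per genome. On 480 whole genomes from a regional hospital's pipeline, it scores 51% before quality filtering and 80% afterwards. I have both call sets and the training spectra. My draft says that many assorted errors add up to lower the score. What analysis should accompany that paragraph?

False somatic calls often cluster in one sequence context, recurring from patient to patient. Such an artefact can displace real mutations from your network's sample and probably steers predictions consistently. Removing it alone may close around four-fifths of the gap, so test for it before writing "assorted errors".

Compare the 96-class spectra of rejected, retained and training calls within each diagnosis. Shortlist the classes most inflated across unrelated cancers, and examine their flanking bases for single-base runs. For each candidate, drop only its rejected calls and rerun the unchanged network, averaging over several mutation samples. With the new accuracy A in per cent, your recovered share is (A − 51) / (80 − 51).

Verify the best candidate on tumours that played no part in choosing it, alongside a control that drops equally many rejected calls of other classes. If none leads, remove them cumulatively.

Report your own share, as the four-fifths estimate has a slim basis. The paper should still recommend complete filtering for predictions.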